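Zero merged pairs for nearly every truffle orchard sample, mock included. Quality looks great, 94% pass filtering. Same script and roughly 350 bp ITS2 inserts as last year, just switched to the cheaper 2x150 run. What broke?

The reads are now too short to meet. Two 150 base reads cover at most 300 bases, or about 260 after primer removal, so a 350 bp insert leaves a gap in the middle. DADA2 needs 12 bases of overlap by default, and no relaxing of merge settings will recover bases that were never sequenced.

For this run, I would analyse the forward reads alone. Remove primers, filter and denoise as usual, skip mergePairs, and build the sequence table from the forward results. Around 130 bases of ITS2 will often give you the genus, though species calls will be less reliable. Use the mock to see what you can resolve, and check that references for your Tuber species differ over that stretch. Don't use the few pairs that did merge, since they are biased towards short amplicons and artefacts.

You can also join the pairs with justConcatenate = TRUE, which keeps information from both ends. It inserts ten Ns, though, which upsets exact species matching and some other tools, so use it only if it does better on the mock.

To compare with last year, cut last year's forward reads to the same length, learn errors separately for each run, and then combine the tables.

If you need full ITS2, resequence the existing pool at 2x250 or 2x300. No new library prep should be needed, so ask the facility now to keep what is left. If the main question is whether a particular truffle is present, species specific PCR or qPCR on your extracts may be cheaper.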